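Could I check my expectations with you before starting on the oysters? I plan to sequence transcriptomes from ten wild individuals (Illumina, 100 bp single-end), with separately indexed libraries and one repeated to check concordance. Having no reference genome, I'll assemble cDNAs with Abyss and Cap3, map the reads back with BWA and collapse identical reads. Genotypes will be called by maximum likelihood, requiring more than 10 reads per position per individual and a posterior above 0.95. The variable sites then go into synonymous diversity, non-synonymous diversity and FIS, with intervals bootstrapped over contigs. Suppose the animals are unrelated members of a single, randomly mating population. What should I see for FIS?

FIS compares observed heterozygosity with that expected from allele frequencies, so it depends on each contig representing one locus. Without a reference, Abyss and Cap3 will merge some recently duplicated genes, and BWA will also place reads from unassembled copies on their nearest relative. Wherever two expressed copies differ, every oyster can then look heterozygous. Such a site has an observed heterozygosity of 1 against an expected 0.5, giving an FIS of −1.

Would your filters remove those? I don't think so, because the reads are real and plentiful. They pass the depth and posterior thresholds and recur in the repeated library. They also carry a lot of weight, since most true variants are rare. If only 5% of variable sites were like this, and the rest had expected heterozygosity around 0.25, pooled FIS would be roughly −0.1. Unequal allele expression and divergent alleles failing to map push the other way, but you can't count on cancellation.

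So although the true value is zero, I'd expect your estimate to come out negative, with a bootstrap interval that may well exclude zero. Both diversity estimates will be inflated too, the non-synonymous one proportionally more.

Add a paralogue filter that compares one-locus and two-locus models of the read counts at each site, and use a sample-size-corrected estimator. FIS should then move back towards zero.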